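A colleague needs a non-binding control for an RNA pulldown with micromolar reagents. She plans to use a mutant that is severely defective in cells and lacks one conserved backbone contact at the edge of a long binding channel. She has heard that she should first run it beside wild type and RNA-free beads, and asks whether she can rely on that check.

Yes, it settles whether the control works under her conditions. Without it she risks a control that binds, since such mutants can give nearly wild-type bands despite their cellular defects. Outcomes vary between labs, so she should use her own RNA, buffer and concentrations, and compare recovery relative to input. Her starting prediction should be a strong band. Matching bands would not establish matching affinity, which takes a Kd measurement. She should keep this control if it falls to the RNA-free level while wild type binds, and otherwise replace it.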